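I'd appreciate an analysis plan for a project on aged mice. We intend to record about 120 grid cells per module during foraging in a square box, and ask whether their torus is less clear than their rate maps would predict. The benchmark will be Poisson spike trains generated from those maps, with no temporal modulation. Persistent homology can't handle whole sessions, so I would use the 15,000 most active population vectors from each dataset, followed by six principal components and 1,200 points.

Your benchmark could be too easy to beat. Plain Poisson cells give a poorer torus from their most active vectors than from random ones. Open-field rat recordings strongly favor the most active vectors, which possibly mark regular patterns at oscillation peaks. Should mice behave similarly, your selection could conceal a deficit.

1. Add a few random draws of 15,000 for one mouse and its simulation, leaving the processing unchanged.
2. Compare H1 and H2 separately with an ideal torus. Both must fit.
3. If the ranking or torus verdict shifts by more than the draws vary, I would first try building the study around both selections, with roughly 20 draws and simulation runs.
4. Add an oscillating benchmark by multiplying all rates by one shared, rectified cosine sum, with mean rates preserved. It favors active vectors as rat recordings do, and resembles them more closely under that selection.

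Keep cell counts matched, since fewer cells lower scores. Report a deficit with one selection only if the other agrees, and present both if they conflict.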